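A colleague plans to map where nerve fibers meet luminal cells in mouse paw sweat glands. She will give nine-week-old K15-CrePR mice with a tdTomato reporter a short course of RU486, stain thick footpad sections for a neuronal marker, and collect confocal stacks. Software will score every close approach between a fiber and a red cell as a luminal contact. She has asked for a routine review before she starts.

Establish which layer each red cell belongs to before scoring any contacts. In adult sweat glands this driver labels myoepithelial cells as well as luminal cells, even with a two-day course. Myoepithelial cells sit on the outside of the coil, where the fibers run, so they could account for many of her supposed luminal contacts.

She should add K8 and smooth muscle actin stains and count red cells in each layer. Specificity is inconsistent from one lab to the next, which makes her own sections the evidence that matters.

If she wants red alone to define luminal cells, dosing at postnatal days 5–9 is worth trying, although the reported selectivity was with LacZ. She would test her reporter and dose at day 22, alongside separately housed vehicle controls, and require good luminal labeling with virtually none in myoepithelial cells or controls. Both groups would need staining again at imaging age.

Since she needs present identity and not ancestry, I recommend keeping the adult mice and scoring a luminal contact only on K8-positive, actin-negative cells.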